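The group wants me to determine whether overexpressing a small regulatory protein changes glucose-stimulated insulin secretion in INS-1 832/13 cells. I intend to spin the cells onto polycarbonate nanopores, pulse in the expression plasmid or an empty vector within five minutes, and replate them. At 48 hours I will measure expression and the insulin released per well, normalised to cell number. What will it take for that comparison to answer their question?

First I must coat the membranes with alumina, about 12 nm by atomic layer deposition at 90 °C on polyvinylpyrrolidone (PVP)-coated polycarbonate. INS-1 cells pulsed this soon after centrifugation get very little plasmid through bare or PVP-coated pores, and fibronectin does no better to speak of. Alumina increases delivery dramatically. Without it, mostly untransfected cells would supply the insulin in both groups, and I could dismiss a protein that really does alter secretion. Both the construct and the empty vector will go in through alumina-coated membranes, and I will confirm expression before interpreting the insulin values.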